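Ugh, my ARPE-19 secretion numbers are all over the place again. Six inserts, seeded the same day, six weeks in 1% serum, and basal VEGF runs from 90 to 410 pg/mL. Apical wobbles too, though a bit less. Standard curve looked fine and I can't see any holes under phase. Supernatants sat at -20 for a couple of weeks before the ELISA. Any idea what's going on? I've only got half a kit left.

My best bet is real variation between the inserts. ARPE-19 form a weak, patchy barrier and can pile up over six weeks, so leakiness and cell number can differ without any visible holes. Two weeks at -20 is unlikely to explain a fourfold spread.

Before using more kit, multiply each concentration by its chamber volume and add apical and basal together for each insert. Then work through these:

- Similar totals with different splits suggest uneven barriers or polarity. Check blank-subtracted TEER or, better, FITC-dextran passage, since ARPE-19 often reach only 30 to 50 Ω·cm². Drop the leaky outliers.
- Totals that vary, with both sides rising together, suggest differences in cell number or health. After your last collection, stain nuclei and ZO-1, looking especially at the rim, or lyse and normalize to protein.
- Values that follow plate position or feeding order suggest evaporation or leftover medium, which easily hides under the insert. Rinse both sides, move to a fresh plate and fill spare wells with PBS. This also leaves behind any cells growing on the well floor, which would add basal VEGF.
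- Duplicates that differ by more than about 15% point to mixing, pipetting or washing. A good curve doesn't rule out poorly mixed thawed samples.

I'd spend two strips rerunning the two highest and two lowest basal samples, thoroughly mixed and spun, with three standards and a blank, all in duplicate. If the spread collapses, it was assay handling. If it holds, it's the cultures or the collection.

Then, if you still have the inserts, collect for exactly 24 hours in measured volumes, spin, and freeze single-use aliquots in low-binding tubes at -80. Both chambers of your four best-matched inserts in duplicate, plus a curve, will fit the remaining 32 wells.

If they still scatter, compare each insert with its own pretreatment baseline in future experiments. If polarity itself is the question, I'd move to primary or iPSC-derived RPE.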